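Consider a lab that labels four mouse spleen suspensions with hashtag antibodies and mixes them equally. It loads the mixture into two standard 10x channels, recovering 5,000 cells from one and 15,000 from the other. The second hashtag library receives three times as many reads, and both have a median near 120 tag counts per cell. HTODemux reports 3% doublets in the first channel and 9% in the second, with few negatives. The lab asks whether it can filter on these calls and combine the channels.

It can. More reads alongside more doublets should make you pause, because HTODemux and GMM-Demux can mistake singlets for doublets when tag depth rises from hundreds to thousands of counts per cell. Here, though, three times the reads were spread across three times the cells. Both channels sit near 120 counts per cell, where most callers work well. The ordinary explanation applies: loading more cells puts two cells into more droplets.

Let's go through the usual workflow.

Begin with the expected total doublet rate. A standard chip gives roughly 0.8% for each thousand cells recovered. That makes 4% for the lighter channel and 12% for the heavier one.

Next, allow for pairs that hashtags cannot reveal. Two cells from the same spleen carry the same label, so multiply the total by one minus the sum of the squared sample shares. Four equal shares give a factor of three quarters. We predict 3% and 9%, just as the lab found.

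Then look over each channel separately. Plot the normalized hashtag signals, confirm that singlets show one dominant tag, and check that each spleen supplies about a quarter of them. Called doublets should also tend to contain more RNA, although the distributions will overlap.

Now remove the doublets and negatives. Apply your normal filters for detected genes and mitochondrial reads. Remember that same-spleen doublets remain, amounting to about 1% and 3% of the original barcodes, so screen for mixed expression profiles as you always would.

Last, give the barcodes a channel prefix, merge the singlets, and keep both mouse and channel in the metadata.

The existing HTODemux calls are fit for use. If this lab wants a lower doublet fraction next time, it should load fewer cells per channel.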